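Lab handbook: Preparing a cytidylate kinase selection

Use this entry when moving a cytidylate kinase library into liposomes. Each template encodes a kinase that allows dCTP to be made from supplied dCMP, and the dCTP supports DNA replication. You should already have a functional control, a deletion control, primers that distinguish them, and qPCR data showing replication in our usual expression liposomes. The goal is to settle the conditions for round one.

1. Put 30 mol% cholesterol in the starting membrane. A bilayer that supports expression may still pass charged nucleotides to neighbors, allowing useless genes to replicate. Cholesterol reduces permeability and may roughly double enrichment. For 10 mg of lipid, combine 4.13 mg DOPC, 2.81 mg DOPE, 1.00 mg DOPG, 0.32 mg 18:1 cardiolipin and 1.74 mg cholesterol.

2. Make a reference batch from those four phospholipids at 50/36/12/2 mol%. You need it because the cholesterol recommendation rests on one enzyme at one level, with leakage deduced from replication. The optimum is unknown.

3. For each membrane, load the two controls into separate liposomes. If you combine the DNA first, you cannot distinguish sharing between compartments from two genes occupying one compartment.

4. After the last thaw, set up functional-only, deletion-only and 1:1 mixed tubes in replicate. Add DNase outside to remove free templates, then incubate. Never omit the mixed tubes, since only they expose the deletion control to producing neighbors.

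5. Quantify each template before and after incubation. Calculate A = E^(Ct_start − Ct_end), where E is that primer pair's amplification factor per cycle. If the deletion control amplifies more in company than alone, it is being cross-fed.

6. Adopt the membrane with the highest A_functional/A_deletion in the mixture, provided it leaves enough functional DNA to recover. Some cross-feeding will probably persist. If it is substantial, try diluting or sequestering escaped product and repeat the test. Loading less DNA will not seal the membrane.

7. Check enrichment again with templates combined before encapsulation, because that is how the library will be loaded. A drop at this stage suggests co-encapsulation, so reduce the DNA concentration.

8. Schedule several rounds, since each multiplies the ratio of functional to defective genes by only about the enrichment you measured.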